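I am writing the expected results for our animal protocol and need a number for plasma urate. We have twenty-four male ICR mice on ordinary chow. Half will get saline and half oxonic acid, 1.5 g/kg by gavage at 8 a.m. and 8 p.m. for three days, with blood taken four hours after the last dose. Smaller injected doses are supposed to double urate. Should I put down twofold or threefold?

Put down a ratio near one. Uricase inhibition appears incomplete on that schedule, so extrapolating from injections can mislead. Other laboratories' findings are mixed, so check with a saline-controlled pilot sampled at one, two, four and eight hours, which could also catch an earlier peak.

If you need an increase, pilot 1.5 g/kg inosine with each gavage, expecting only about 120 µM. Alternatively, try oral potassium oxonate alone at 250 mg/kg daily for seven days. It can raise urate in Kunming mice, but monitor for the accompanying kidney injury.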